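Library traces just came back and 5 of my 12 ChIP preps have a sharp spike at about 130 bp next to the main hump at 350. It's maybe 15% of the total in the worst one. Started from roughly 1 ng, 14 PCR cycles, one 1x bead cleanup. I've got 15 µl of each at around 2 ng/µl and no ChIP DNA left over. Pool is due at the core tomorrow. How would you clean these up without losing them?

That's adapter dimer, and 30 ng per library is enough for another bead cleanup. It's worth doing, since 15% by mass is about a third of the molecules, and dimers cluster preferentially.

Bring each of the five to 50 µl with 10 mM Tris and add 42.5 µl of well-mixed, room temperature beads (0.85x). Bind for five minutes, wash twice with fresh 80% ethanol, dry briefly and elute in 15 µl. Expect roughly 60 to 80% recovery, and keep the supernatants until you've checked.

Rerun the traces, aiming for under 1% dimer, then requantify and pool by molarity. If a spike remains, clean the final pool once more at 0.85x. Skip gel extraction, which loses too much at this scale.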